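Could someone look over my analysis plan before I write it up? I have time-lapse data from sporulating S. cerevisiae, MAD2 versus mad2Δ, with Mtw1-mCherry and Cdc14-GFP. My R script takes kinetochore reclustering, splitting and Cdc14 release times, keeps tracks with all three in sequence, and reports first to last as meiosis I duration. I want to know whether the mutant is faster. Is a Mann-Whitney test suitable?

**Accepted answer:** Fix the measurement before choosing a test. Cells lacking Mad2 or Mad1 frequently release Cdc14 while they still have one kinetochore cluster. Release is therefore an unreliable sign of anaphase, and your sequence filter silently discards the most affected mutants.

You can check this today. Remove the filter, subtract splitting time from release time for each track, and look for values below zero. Keep those cells and present release as its own event.

For anaphase, reimage with Rec8-GFP replacing Cdc14-GFP. Score the earliest frame of sudden, persistent loss of most of the signal, and verify in both genotypes that kinetochores head poleward with it. Don't just add a constant to your current times, because that offset hasn't been established.

Next, compare reclustering-to-splitting and splitting-to-anaphase times separately, as well as overall. Expect mad2Δ to take longer over the first and less time over the second, which no test on totals can reveal.

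If you simply want the checkpoint gone, consider mad3Δ. Cdc14 scoring remains reasonable there, although it has its own defect in chromosome association with the spindle.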